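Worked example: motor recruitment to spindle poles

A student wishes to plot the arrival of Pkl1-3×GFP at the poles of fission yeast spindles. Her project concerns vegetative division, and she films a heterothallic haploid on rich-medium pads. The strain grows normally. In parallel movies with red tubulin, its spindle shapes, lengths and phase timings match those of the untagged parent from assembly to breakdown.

The customary approach is to accept a tag once growth and mitosis look normal. Its weakness is that a motor fusion can pass both tests and still be partly defective in meiosis I, or more mildly so on mating medium. This student, however, studies only rich-medium mitosis, exactly the condition her controls cover. She should therefore proceed as usual: sum-project each stack, subtract background, integrate the pole signal and plot it against time from spindle assembly. Meiotic controls would add nothing to her conclusion.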